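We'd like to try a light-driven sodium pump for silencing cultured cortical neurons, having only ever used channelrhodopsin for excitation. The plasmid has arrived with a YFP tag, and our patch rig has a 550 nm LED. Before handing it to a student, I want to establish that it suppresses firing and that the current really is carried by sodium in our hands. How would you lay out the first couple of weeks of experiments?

I'd spend the first week getting good membrane expression and a photocurrent, and the second on silencing and sodium dependence. Check the construct first, because unmodified KR2 traffics poorly in neurons, and an enhanced version such as eKR2 is much more likely to work.

Transfect at 7 to 9 days in vitro, with YFP-only controls, and record four to seven days later. Your LED is suitable. Hold at -60 mV with a potassium gluconate internal containing 10 mM sodium, and give one-second pulses every 30 seconds at roughly 1 to 20 mW/mm², measured at the sample. Look for a sustained outward current of tens to perhaps a few hundred pA that doesn't reverse between -100 and +20 mV. If it's tiny and the YFP is clumped inside the cell, fix trafficking first. If the membrane is well labelled, try 1 µM all-trans retinal overnight.

For silencing, block fast synaptic transmission and inject 500 ms current steps in 10 to 20 pA increments, interleaving light and dark trials. Measure the shift in rheobase and spike count in about ten cells across two cultures. A pump moves only one ion per photon, so expect strong drive to break through.

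To test the ion, change sodium in the pipette, since the pump loads from the cytoplasm. Compare nominally zero, 10 and 50 to 100 mM in potassium-free internals, balanced with NMDG at fixed pH, with TTX in the bath and six to eight cells each. Watch for sodium hidden in ATP, GTP and phosphocreatine salts, and allow five minutes for dialysis. Current density that rises with sodium is good evidence, and a little current at nominal zero may reflect residual sodium, so it needn't mean proton pumping. Little change between internal pH 7.2 and 8.2 at low sodium strengthens the case.

Potassium stays out of that series because KR2 can pump it weakly, which could add current when sodium is low. That is unsettled and may not hold for your construct, so check potassium against NMDG internals, both with 1 mM sodium.

If neuronal currents are too small to compare, do the ion substitutions in HEK293 or ND7/23 cells, which also make good practice for the student while the neurons mature.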